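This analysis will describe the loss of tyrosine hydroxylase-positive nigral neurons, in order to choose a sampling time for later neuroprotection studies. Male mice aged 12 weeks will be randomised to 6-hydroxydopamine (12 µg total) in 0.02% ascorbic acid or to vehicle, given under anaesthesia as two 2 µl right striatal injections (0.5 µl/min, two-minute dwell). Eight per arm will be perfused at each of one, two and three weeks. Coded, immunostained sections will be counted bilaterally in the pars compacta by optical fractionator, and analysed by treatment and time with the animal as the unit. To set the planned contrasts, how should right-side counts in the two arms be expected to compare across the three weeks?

The striatal 6-OHDA lesion was developed mainly in rats. It relies on dopamine terminals taking up the toxin, on gradual retrograde degeneration, and on a striatum large enough that the injection itself disturbs little of the projection. Mice share the uptake mechanism and anatomy, but their striatum is roughly a third the size, so 4 µl is a proportionately larger insult.

Could the needle and fluid therefore kill nigral neurons on their own? To change your contrasts, they would need to remove perhaps 15–20% of the cells, enough to stand out from ordinary counting variation. That is unlikely. The cell bodies are millimetres away, each has a widely branching axonal arbor, and two narrow tracks with slow infusion damage only a small share of those branches. Dilute ascorbate is well tolerated. I would expect local gliosis with little or no nigral loss, and your vehicle arm receives the same insult, with its left side available for comparison.

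The method also relies on tyrosine hydroxylase marking surviving neurons, whereas injured cells can lose staining before they die. This can make the early decline run ahead of cell death, but your stated endpoint is TH-positive cells, so it does not alter the comparison. It will matter when you later claim that a treatment preserves survival.

Expect right-side vehicle counts to stay essentially flat and close to left-side values. The toxin arm should already be lower at one week, with further loss by two weeks and a smaller change or plateau by three, ending at roughly 40–60% of vehicle. Plan toxin-versus-vehicle contrasts at each week, plus a treatment-by-time interaction with time categorical, bearing in mind that the interaction may be modest if most loss occurs early. Three weeks is the likeliest choice for a well-established partial lesion, with two weeks adequate if the counts have already levelled off.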